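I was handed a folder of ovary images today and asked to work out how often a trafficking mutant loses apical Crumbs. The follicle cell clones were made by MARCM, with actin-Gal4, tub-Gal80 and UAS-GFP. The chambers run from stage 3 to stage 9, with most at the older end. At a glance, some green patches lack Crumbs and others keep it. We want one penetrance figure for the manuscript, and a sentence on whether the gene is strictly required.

A pooled count could make an absolute requirement look partial. Once chambers reach stage 6, GFP can come on despite Gal80, probably because the driver gets too strong, so I could be filling my denominator with non-mutant cells.

I will stage everything first and take the figure from stages 3 to 5, saying so explicitly. The older images get labelled as having uncertain genotypes.

Since the leak rests on one laboratory's unquantified observation, I need matched flies without FLP. With green fraction L in those and G in ours at the same stage, the mutant fraction is about m = (G − L)/(1 − L), and contamination is 1 − m/G. That assumes equal leakage and that every mutant is green.

Could missing Crumbs identify the real clones? No, that is circular, and pipetting damage removes Crumbs and nuclear GFP from healthy-looking cells anyway. For late stages I need fresh clones marked by ubiquitin-RFP loss, gently separated with needles and fixed before pipetting. I will check for twin spots and inspect identically handled ovaries that cannot form clones.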